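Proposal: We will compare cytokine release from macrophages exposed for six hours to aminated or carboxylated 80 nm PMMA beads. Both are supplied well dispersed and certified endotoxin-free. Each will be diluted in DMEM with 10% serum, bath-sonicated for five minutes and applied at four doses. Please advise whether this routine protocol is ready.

Review: Endotoxin in the stocks would be most readers' first concern, but the certification addresses that. Mine is that two different surfaces receive one default treatment. When candidates have different tolerances, the default can decide their order. In platelet testing, for instance, which of two diluents gives the stronger response apparently flips with how long the blood has stood, for unknown reasons.

Your fixed sonication could be as influential as that wait. If it clusters one bead type, the cells will receive a different dose, and you may misjudge which surface is more inflammatory.

Sonication can aggregate aminated polystyrene in serum-containing medium at settings harmless to carboxylated beads, while vortexed beads start mostly single despite negligible zeta potential. Whether PMMA in a bath does likewise needs checking. Please size vortex-only and sonicated portions of both suspensions immediately by light scattering, alongside bead-free medium. Drop sonication wherever it alone adds larger peaks, and question the medium, concentration or stock if both portions are poor. Aim for comparable dispersions, even by different treatments, and remeasure at six hours.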